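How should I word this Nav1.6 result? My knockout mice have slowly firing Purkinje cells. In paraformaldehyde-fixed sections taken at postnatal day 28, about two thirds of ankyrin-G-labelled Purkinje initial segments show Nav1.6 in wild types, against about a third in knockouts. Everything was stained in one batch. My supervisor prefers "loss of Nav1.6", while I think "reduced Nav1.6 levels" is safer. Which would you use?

Neither is supported yet. Almost every wild-type segment should be positive at that age, so your stain is missing channel. Paraformaldehyde or a weak antibody can do this, and can hit one genotype harder even within a batch. With better detection, both groups may turn out almost entirely positive.

Prepare fresh tissue using a PBS flush followed by glyoxal fixative (3% glyoxal, 0.75% acetic acid, 20% ethanol, pH 5.0), with an overnight postfix. Try several Nav1.6 antibodies and dilutions on wild types until hardly any segments are negative.

Change your landmark too. There is so much ankyrin-G in the granule layer that Purkinje segments are hard to pick out. Look instead for the Kv1.2-positive pinceau wrapped around them, after confirming that your knockouts retain it. Report the percentage of those segments containing Nav1.6, one value per animal.

Glyoxal doesn't help every antibody, and its separate contribution is uncertain. Running both fixatives with the same antibody and landmark would tell you. For the slow firing, record sodium currents whatever the restain shows.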